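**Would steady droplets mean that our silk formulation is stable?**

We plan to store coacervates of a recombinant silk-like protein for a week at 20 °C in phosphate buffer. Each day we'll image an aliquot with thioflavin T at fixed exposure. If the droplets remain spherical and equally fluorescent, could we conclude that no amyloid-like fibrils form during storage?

**Best answer**

You would be certifying a material's internal state from its looks. Whenever structure can change without altering appearance, that approach overestimates stability.

Condensates of a prion-like protein can stay round and look just as bright with this dye while the sample develops amyloid. The mechanism is unknown, so I can only suspect the same of silk, but you could be assigning a week's shelf life to material that forms fibrils much earlier.

Check by following bulk fluorescence from mixing, in sealed wells at 20 °C with 10–20 µM dye, subtracting a dye blank. If it rises persistently, time conversion by when it gets halfway from the fresh signal to the plateau, regardless of droplet brightness. Confirm new fibrils by negative-stain electron microscopy of fresh and stored samples, including some aged without dye. Do this even if the curve stays flat, because some fibrils bind thioflavin T poorly.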